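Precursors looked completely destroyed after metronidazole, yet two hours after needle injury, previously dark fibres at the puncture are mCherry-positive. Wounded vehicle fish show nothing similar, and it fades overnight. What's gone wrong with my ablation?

Probably nothing. Most likely, fibres torn by the needle are taking up mCherry released by dead precursors, though this is inferred from the pattern. That would explain the clean vehicle fish and overnight fading, and two hours is very quick for new expression or regeneration.

The main alternative is debris-laden macrophages gathering on damaged fibres. A z-stack and short time-lapse should distinguish diffuse fibre filling from moving puncta.

Next time, add far-red fluorescent dextran at wounding to see whether the red fibres are the leaky ones, and wound some larvae 24 to 48 hours later after washout, when clearance should reduce the signal. Include treated, wounded non-carriers to exclude autofluorescence.

Leave these fibres out of survivor and repair counts. Precursor fusion gives lasting label from about one to two days, which should be much scarcer than in vehicle fish. Confirm depletion with Pax7 staining. Only if intact precursors remain would I lengthen the treatment.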